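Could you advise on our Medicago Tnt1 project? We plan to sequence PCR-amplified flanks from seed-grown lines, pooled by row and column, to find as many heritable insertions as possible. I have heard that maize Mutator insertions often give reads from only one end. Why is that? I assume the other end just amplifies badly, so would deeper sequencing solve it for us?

Unequal amplification is the best guess, although failed alignment could also hide an end. Even sequenced deeply, about a quarter of Mutator sites are one-ended. Abundance varies several-hundredfold between insertions, while an insertion detected in both pools usually agrees within twofold.

Tnt1 might differ, so measure your own end bias. Sample opposite leaves, and provisionally accept either end, however weak, in exactly one row and one column. Test about 20 one-ended or weak calls and 20 strong ones by locus-specific PCR, each in several progeny. Keep the former if they confirm similarly, and otherwise require individual confirmation.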